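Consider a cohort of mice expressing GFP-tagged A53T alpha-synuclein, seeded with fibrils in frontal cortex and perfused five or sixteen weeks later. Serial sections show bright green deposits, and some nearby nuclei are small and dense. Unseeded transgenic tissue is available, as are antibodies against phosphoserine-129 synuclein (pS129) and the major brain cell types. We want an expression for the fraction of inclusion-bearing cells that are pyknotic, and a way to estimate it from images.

Define the counted population by GFP shape and brightness before consulting pS129. The reason follows from how each signal arises.

Tagged synuclein concentrates as it joins fibrils, whereas unfused GFP is barely recruited. Dense fluorescence therefore reports aggregation. Antibody staining additionally requires a detectable phosphorylated epitope, which some inclusions lack, often in pyknotic cells.

Take N inclusion-bearing cells, of which a fraction q is pS129-negative. Let the pyknosis rates be a among negatives and b among positives. There are Nqa + N(1 − q)b pyknotic cells, giving

P = qa + (1 − q)b.

Requiring pS129 returns only b, which falls short by q(a − b). With purely illustrative inputs of q = 0.04, a = 0.75 and b = 0.03, P is nearly 6%, twice the filtered answer. The association is unexplained and only qualitatively established, so estimate all three yourself.

Next, a snapshot collects each cell type roughly in proportion to its inclusion formation rate multiplied by its persistence. Neurons last around a week with an inclusion, while astrocytes can last months. Astrocytes may thus dominate N at sixteen weeks and depress P. Those timescales belong to one strongly overexpressing line, so check hosts in a pilot.

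The procedure follows:

1. Record DAPI, GFP, a lineage marker and pS129 at 405, 488, 561 and 640 nm respectively, cycling GFAP, NeuN and Iba1 through adjacent sections.
2. With pS129 concealed, choose fields and identify intense, compact or flame-shaped bodies, round or otherwise. Calibrate size and intensity on unseeded tissue to exclude uniform somata and presynaptic puncta.
3. Obtain N by pairing somatic inclusions with nuclei in three dimensions. Classify pyknosis, pS129 and lineage independently, retaining marker-negative cells.
4. Calculate P per mouse, then within each pS129 class and lineage.
5. Confirm calls, negatives especially, using anti-GFP in another channel, ubiquitin or X-34 for aggregation, and TUNEL for death. Apply X-34 to separate sections without DAPI.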